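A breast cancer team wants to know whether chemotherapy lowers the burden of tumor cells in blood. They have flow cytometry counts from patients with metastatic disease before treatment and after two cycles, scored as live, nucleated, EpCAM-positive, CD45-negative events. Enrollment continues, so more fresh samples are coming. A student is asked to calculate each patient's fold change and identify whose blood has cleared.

**1. What could a quick calculation get wrong?**

It could declare blood clear while tumor cells remain. Some circulating tumor cells carry CD45, possibly from leukocyte vesicles, and this gate discards them. The hidden share ranges from small to a majority. It cannot be assumed constant between visits, so it need not cancel in a ratio, and no fixed multiplier repairs it.

**2. How should the coming samples be counted?**

Stain fresh blood with a lineage pool of CD3, CD14, CD16, CD19, CD20 and CD56, omitting markers the tumor itself expresses. Read CD45, EpCAM, viability and nuclei separately. Gate singlets and scatter broadly, then keep live, nucleated cells. Split them by lineage and select EpCAM-positive events on both sides, using stained healthy blood and fluorescence-minus-one controls.

Use CD45 only to subdivide the lineage-negative cells, keeping both subsets. Sort lineage-positive candidates into their own tube, since real tumor cells may display CD3, CD14 or CD16. Decide on these only after imaging and, ideally, copy-number comparison with the patient's leukocytes.

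Burden equals (both lineage-negative subsets + verified lineage-positive tumor cells) / mL of blood. Fold change is the later burden divided by a nonzero baseline measured the same way.

**3. What must be checked before anyone claims a response?**

Establish each subset's background in an equal volume of healthy blood. Test recovery with tumor cells cultured across a permeable insert from leukocytes for about 16 hours, confirming that they become CD45-positive while remaining lineage-negative. Image double-positive events to exclude doublets. Because genomic validation is sparse, profile each subset where possible, sorting extras to allow for frequent sequencing failures.

Report subsets alongside totals, and label the old results as changes in CD45-negative cells only. Established prognostic cutoffs do not transfer to the total, and even a zero leaves clusters and EpCAM-negative cells unmeasured.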